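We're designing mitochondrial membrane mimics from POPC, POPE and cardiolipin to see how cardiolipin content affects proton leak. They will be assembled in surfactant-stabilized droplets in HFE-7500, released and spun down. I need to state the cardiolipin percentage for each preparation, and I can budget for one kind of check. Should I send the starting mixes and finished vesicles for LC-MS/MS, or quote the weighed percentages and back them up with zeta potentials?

Choose LC-MS/MS. An emulsion workflow can change a lipid ratio: DOPC/DOPG/rhodamine-PE vesicles fused in FC-40 droplets, released and pelleted keep DOPC and dye only about a third as well as DOPG. Your lipids and oil differ, so treat that as a reason to check, without borrowing the number. Zeta potential cannot settle the matter, because any residual anionic surfactant, such as Krytox, could look like extra cardiolipin.

1. Reserve some of each starting mix, and sample the product after its final spin.
2. Have both analyzed with internal standards for all three lipid classes, including cardiolipin.
3. Divide each final standardized signal by its initial value, and normalize to cardiolipin to obtain relative retentions. If they are all close to one, keep your recipes.
4. If they differ, try a pilot in which each target fraction is divided by its retention and the results are rescaled to 100%. Leave the rest of the procedure alone.
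5. Recheck composition, size and particle count, since a new mix may change both retention and fusion.

Then report proton leak against the measured cardiolipin percentage.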